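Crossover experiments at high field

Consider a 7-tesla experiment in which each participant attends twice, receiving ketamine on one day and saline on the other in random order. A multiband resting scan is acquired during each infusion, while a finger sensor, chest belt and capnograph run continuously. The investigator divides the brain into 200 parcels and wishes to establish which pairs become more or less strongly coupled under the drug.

The apparent direction of the effect can depend on how the images are cleaned. Randomisation balances session order, but ketamine's bodily effects always accompany the active session. They can add spatially structured artefacts that survive tissue and physiological regression and pass for stronger coupling. Such models can yield mainly increases, while removal of noise by spatial independent component analysis (ICA) yields mainly decreases. Because ICA misses global noise, the two approaches should be combined.

1. Compare physiology and movement between sessions to judge how much disturbance the drug caused.

2. Apply spatial ICA to every run. Label noise with a classifier such as FIX, checking maps, time courses and spectra under both treatments.

3. Fit a primary model containing the noise time courses, 24 motion terms, cardiac and respiratory phase terms, heart rate, respiratory volume and end-tidal CO2. Apply the same 0.01 Hz high-pass filter to data and regressors beforehand.

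4. Fit three alternatives, all retaining motion: physiology alone, white matter and cerebrospinal fluid alone, and ICA alone.

5. Control for the degrees of freedom spent. Randomise the Fourier phases of each ICA and physiological regressor until its absolute correlation with the original is below 0.1, and append these surrogates to the tissue model. If this recreates the ICA pattern, nonspecific signal loss is suspect. If the tissue pattern persists, regressor count does not explain the difference.

6. In every pipeline, test atanh(r_ketamine) − atanh(r_saline) across participants with false discovery rate correction. Tabulate increases, decreases and overlap, since similar totals can conceal different connections. Cross-check with network dual regression, which tends to be steadier.

Changes shared across pipelines are reported as robust, and the remainder as pipeline-dependent. When drug-related noise is substantial or unknown, lead with the ICA result and display the others beside it. This preference rests on limited evidence without ground truth, and ICA may discard neural signal. Conclusions should therefore refer to BOLD connectivity under a stated clean-up.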